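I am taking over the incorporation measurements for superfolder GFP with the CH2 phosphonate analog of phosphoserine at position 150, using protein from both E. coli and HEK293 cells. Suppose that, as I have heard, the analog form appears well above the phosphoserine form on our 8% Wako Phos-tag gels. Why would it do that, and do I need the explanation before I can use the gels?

The behavior itself is established in both hosts. This GFP moves much more slowly with the analog than with phosphoserine or serine, and it has a band to itself while the other two are still superimposed.

What can I say about the cause? The shift vanishes on ordinary SDS-PAGE, so it comes from interaction with the Phos-tag gel. Chelation of the phosphonate is likely, but unproven. Even that wouldn't explain why the analog is slowed more than phosphoserine. Its higher second pKa would have led me to predict weaker binding and an intermediate band. The reason for the actual order remains unresolved, and I shouldn't write it up as tighter binding.

My measurement only needs a separate, identified band. I'll load the three standards made in E. coli, begin with 25 mA for 100–120 minutes, and have the residue confirmed by tandem mass spectrometry. There is no benefit in waiting for serine and phosphoserine to split. I'll stop when the analog standard is clear and report its matching band as upper / (upper + lower).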